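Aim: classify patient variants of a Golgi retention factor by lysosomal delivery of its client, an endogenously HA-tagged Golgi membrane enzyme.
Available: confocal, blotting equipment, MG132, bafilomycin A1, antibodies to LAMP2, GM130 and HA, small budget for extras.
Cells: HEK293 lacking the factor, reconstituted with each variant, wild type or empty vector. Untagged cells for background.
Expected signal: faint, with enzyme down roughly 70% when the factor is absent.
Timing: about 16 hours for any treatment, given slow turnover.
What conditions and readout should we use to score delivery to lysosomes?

With about 70% of the enzyme gone in cells lacking the factor, whatever reaches lysosomes is probably losing its HA tag too quickly to be seen. You need to preserve it there, and bafilomycin is the obvious reagent on your shelf.

Imagine, though, that sixteen hours of it gives you HA puncta overlapping LAMP2. Failed retention would produce that, but the drug might too. The V-ATPase it inhibits also acidifies the Golgi, where enzyme retention can depend on pH, so prolonged treatment could displace the client even with a functional variant. Wild-type cells might expose that effect, but couldn't recover the differences it had erased. If you instead saw little overlap, retention might be intact, or bafilomycin might have stalled the enzyme in endosomes on the way. Either result could misclassify a variant, and slow turnover makes a short pulse unlikely to accumulate enough signal.

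MG132 doesn't solve this, since it mainly targets the proteasome, and overnight exposure is toxic and depletes the free ubiquitin used in lysosomal sorting. A blot alone would tell you how much enzyme remains without showing where it went.

Lysosomal protease inhibitors let the enzyme arrive and persist while leaving the pH gradients largely intact, so I'd spend the small budget there. Treat every variant, wild type and empty vector for sixteen hours with about 100 µM leupeptin plus 10 µg/ml each of E-64d and pepstatin A, alongside vehicle. Stain for HA, LAMP2 and GM130, and image at fixed settings. Give the untagged cells the same treatment, because lysosomes swollen with undigested material can autofluoresce and mimic a faint signal.

Score the background-subtracted fraction of each cell's HA that lies in LAMP2 compartments outside the GM130 region, and take its increase over vehicle as your measure of delivery. Variants that stay in the Golgi like wild type retain function, those that accumulate lysosomal HA like empty vector have lost it, and those in between are partially defective.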